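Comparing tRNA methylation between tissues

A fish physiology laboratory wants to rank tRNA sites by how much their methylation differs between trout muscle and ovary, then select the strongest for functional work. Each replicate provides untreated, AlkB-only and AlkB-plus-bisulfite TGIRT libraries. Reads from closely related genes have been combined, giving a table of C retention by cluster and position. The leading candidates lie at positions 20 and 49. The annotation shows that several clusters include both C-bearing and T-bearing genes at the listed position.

Before ranking, establish that each signal comes from cytosine. Modified uridines at 20, 20a and 20b, probably acp3U, survive AlkB and are often read as C after TGIRT. A tissue that expresses more of a cluster's U-encoding genes can therefore appear more methylated. Replication will only make that false difference look more convincing.

Ignoring other miscalls, retention follows

R = C/(C+T) ≈ f·m + (1−f)·e

where f is the C-encoding share of transcripts, m is their conversion-resistant fraction, and e is the rate at which U-encoding transcripts read as C. For illustration, with m = 0 and e = 0.4, lowering f from 0.75 to 0.25 raises R from 10% to 30%. Dividing by f widens this to about 13% and an impossible 120%.

Work through each tissue separately.

1. List the base encoded by every expressed member. Positions with only C need no mixture correction.
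2. At mixed positions, assign reads using differences elsewhere, and estimate f from the AlkB-only library. Never assign by the queried base, since miscalled reads imitate the C variant.
3. Measure e in the U-encoding reads without bisulfite, as it depends on enzyme and conditions. Mismatches surviving AlkB suggest acp3U, whereas mismatches at C that AlkB removes suggest m3C. If members are inseparable, seek the uridine signature in clusters encoding only U there.
4. Measure retention in independently assigned C-encoding bisulfite reads. Alternatively, where R clearly exceeds (1−f)·e, estimate m ≈ [R − (1−f)·e]/f. This estimate is unstable when f is small.
5. Check plausibility. Position 49 is an established site, but runs of retained C in other stem positions suggest incomplete conversion, and 5′ signals can arise from trimming leading Ts.
6. Rank the supported sites by their tissue difference in m.

Exclude mixed position 20 candidates that fail, describing them as likely misincorporation at modified uridine. Confirming acp3U requires an independent method such as mass spectrometry.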